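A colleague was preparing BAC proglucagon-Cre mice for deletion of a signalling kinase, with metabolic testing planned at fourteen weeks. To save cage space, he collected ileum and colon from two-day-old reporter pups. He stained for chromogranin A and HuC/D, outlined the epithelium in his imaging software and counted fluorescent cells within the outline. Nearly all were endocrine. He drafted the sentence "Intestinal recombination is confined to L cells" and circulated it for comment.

The sentence is not yet supported, chiefly because the outline excluded the lamina propria. This driver also recombines in hormone-negative mesenchymal cells of the villus core. His antibodies would not identify them, nor would adding CD45. They also emerge over the first weeks of life, so very young pups can look clean wherever one counts. The work should be repeated as follows.

1. Take fourteen-week-old mice carrying Cre and the permanent reporter, and add proximal duodenum to the regions collected.

2. Use antibodies against GLP-1, vimentin and α-smooth muscle actin. The labelled stromal cells vary in which of the last two they show. Do not rely on S100A4.

3. Give the lamina propria its own count alongside the epithelium. Examine many villi for spindle-shaped cells and strands resembling lacteals, because a few fields can miss the clusters.

4. Assign each cell using location, shape and hormone content, resolving overlaps with confocal stacks. Roughly one upper intestinal L cell in eight expresses vimentin, so that stain cannot decide alone.

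5. For every animal and region, calculate coverage as reporter-positive GLP-1 cells divided by all GLP-1 cells. For specificity, divide instead by all reporter-positive cells, including stromal ones. State the fraction of villi with labelled cores.

6. If stroma is labelled, separate it from epithelium and test each fraction for kinase expression and recombination of the floxed allele. PCR on intact gut cannot locate the deletion.

7. Trace again in the knockouts, since losing the kinase could enlarge the population. If both compartments express it, reproduce any phenotype with an epithelium-restricted driver before assigning it to L cells.

These stromal cells can apparently produce a phenotype themselves, but the evidence extends only to tumour suppressor loss. The last two steps will help him judge whether they matter for his kinase.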